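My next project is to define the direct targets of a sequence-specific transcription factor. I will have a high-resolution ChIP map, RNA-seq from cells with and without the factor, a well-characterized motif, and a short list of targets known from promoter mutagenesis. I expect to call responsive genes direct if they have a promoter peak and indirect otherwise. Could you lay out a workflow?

Keep the first half of your rule, because a peak over a promoter motif at a responsive gene is good evidence. The second half assumes a nearly complete map, and ChIP can fall well short of that. For yeast Hap2/3/5, the shortfall can be around a third of occupied sites, with nearby genes depending on the factor about as often as those at detected sites.

1. Divide the number of your known targets with peaks by the total on that list. A high fraction makes missing peaks more meaningful.
2. Find another high-quality ChIP dataset and inspect both the known targets you missed and your responsive genes with motifs. Give this priority, as it can resolve most misses. For yeast Rap1, ChIP-seq picks up most targets that ChIP-exo lacks, though expect about double the gene calls.
3. Hold the remaining factor-dependent genes with proximal motifs as candidates.
4. If known targets are still missing, mutate the candidate motifs or examine them by UV footprinting, which avoids antibodies and crosslinking. Footprinting requires adjacent pyrimidines on either strand and known sites for training.
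5. To footprint, irradiate cells and naked DNA and map cyclobutane pyrimidine dimers by CPD-seq. In yeast, allow roughly 30 times the conventional depth. In human cells, capture the regions of interest.
6. Train a classifier on the normalized differences at known bound and presumed unbound motifs. Score your candidates, then verify that their footprints are lost without the factor.

Will this catch every direct target? It won't necessarily. A bound site can be negative in two ChIP datasets and also leave too slight a footprint to detect, and we don't know how well motifs alone identify bound genes. So publish a candidate class beside your direct and indirect classes, and wherever known targets stay missing, test a candidate's motif before moving it to indirect.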